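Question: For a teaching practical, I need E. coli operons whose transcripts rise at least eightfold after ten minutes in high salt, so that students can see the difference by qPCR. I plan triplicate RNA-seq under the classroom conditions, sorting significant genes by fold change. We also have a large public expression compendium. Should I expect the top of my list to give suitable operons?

Best answer: Yes, provided that they clear your threshold. You are sorting genes on a number that partly reflects how changeable they always are, and such lists favour habitual responders. When the aim is to find unusually affected pathways, that buries tightly regulated ones, which is why people estimate this plasticity from a compendium and regress it out.

Your requirement, though, is an absolute one. Your list may well be crowded with general stress genes, but an eightfold rise is about three qPCR cycles whether or not the gene also responds to heat or starvation. A constrained gene making an extraordinary twofold move is no use to you. Sort by ordinary log2 fold change and choose operons comfortably above 3.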